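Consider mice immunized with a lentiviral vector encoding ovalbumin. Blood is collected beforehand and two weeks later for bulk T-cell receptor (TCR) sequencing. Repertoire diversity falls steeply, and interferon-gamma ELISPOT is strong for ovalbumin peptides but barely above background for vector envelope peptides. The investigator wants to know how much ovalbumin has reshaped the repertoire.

Sequence an empty-vector group, matched for production, dose, route and schedule, before crediting ovalbumin. The vector preparation alone can cut diversity as much as the vaccine, roughly tenfold, through expansions that envelope ELISPOT may miss. Evidence for that magnitude is limited, so measure your own.

At equal depth, calculate D = exp(−Σ p ln p) from clonotype frequencies p, and compare each mouse's log10(D_after/D_before) between groups. Only the excess fall supports an ovalbumin effect. Also compare V/J usage and the share held by clonotypes above 1%, which may distinguish groups when diversity cannot.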